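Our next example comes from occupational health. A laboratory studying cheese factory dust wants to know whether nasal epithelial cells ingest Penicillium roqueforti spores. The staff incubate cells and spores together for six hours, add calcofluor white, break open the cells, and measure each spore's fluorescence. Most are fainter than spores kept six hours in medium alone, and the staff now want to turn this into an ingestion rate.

A faint spore may still be outside. Epithelial cells can make external Aspergillus conidia stain weakly, so cell-free controls of identical age can vastly exaggerate ingestion. Whether Penicillium behaves likewise is uncertain, and you find out by looking. Label the spores before adding them, fix the coculture, and mark host membranes with fluorescent wheat germ agglutinin. Collect confocal z-stacks through the whole cell, and use side views to identify spores that are completely surrounded. Express those as a percentage of all cell-associated spores, and let that count test the brightness result.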